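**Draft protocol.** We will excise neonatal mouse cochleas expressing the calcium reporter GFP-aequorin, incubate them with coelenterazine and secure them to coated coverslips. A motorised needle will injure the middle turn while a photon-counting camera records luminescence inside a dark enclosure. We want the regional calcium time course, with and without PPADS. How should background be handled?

**Comments.** Tissue drift is the obvious concern, but securing the explants addresses it. Pooling light across injured tissue raises another, because any changing emission from the specimen gets assigned to the reporter. Under two-photon illumination, indicator-free cochlea can give a minute-long, PPADS-sensitive brightening, which is why such experiments need identically injured negative controls.

That brightening requires incoming light to excite or scatter from the tissue. Aequorin makes its light chemically, and your specimen is unilluminated, so there is no tissue fluorescence to rise. Ordinary background handling is appropriate.

1. Record camera dark counts at the working exposure and subtract them.
2. Collect a resting baseline before injury.
3. Discharge the remaining aequorin at the end for the usual normalisation.
4. Compare PPADS and vehicle time courses.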